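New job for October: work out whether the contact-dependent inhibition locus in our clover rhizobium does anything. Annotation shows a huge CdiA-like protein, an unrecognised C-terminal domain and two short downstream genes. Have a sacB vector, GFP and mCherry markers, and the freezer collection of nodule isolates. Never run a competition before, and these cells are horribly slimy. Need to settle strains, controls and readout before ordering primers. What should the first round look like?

Start by competing wild type against its own derivative lacking the toxin tip and both short genes. Leave the nodule isolates for round two, since receptor differences and bacteriocins would confuse a first result.

Before ordering primers, find the cdiB transporter partner and align the CdiA with close relatives to locate where the variable tip begins. Use flanks of 700 to 1,000 bp for sacB deletions, resolving on 5 to 10% sucrose. You need:

- A susceptible target lacking the tip and both short genes, since either could provide immunity.
- A disarmed attacker with an in-frame cdiA deletion that keeps both short genes.
- Targets carrying each short gene, both together, or empty vector, on a broad-host-range plasmid such as pBBR1MCS.

Give attackers and targets different colours and antibiotic resistances, checking natural resistance first.

For the assay:

- Grow in TY at 28°C to mid-log phase. Avoid mannitol-rich YMA, which encourages slime.
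- Wash twice, spinning harder if pellets are loose, and adjust to OD600 1.
- Mix attacker and target at 1:1 and 10:1, then spot 10 µl on dry TY agar. Include the target alone.
- Harvest whole spots at 0, 24 and 48 hours, using three independent cultures.
- Vortex thoroughly in buffer with 0.05% Tween 20, check for clumps and plate dilutions selectively.

Use CFU as the readout, dividing the final target-to-attacker ratio by the starting ratio. Keep fluorescence for checking mixing, and swap colours once. A convincing result is a target that loses to wild type, holds level with the disarmed attacker and is rescued by immunity. Separating the strains with a 0.2 µm membrane should then abolish the effect.

If nothing happens, check cdiA expression on TY, on minimal medium and with root exudate, and insert an inducible promoter if it is silent. If it is expressed, try a low-slime pssA background, or test the tip for toxicity in E. coli with and without each short gene.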